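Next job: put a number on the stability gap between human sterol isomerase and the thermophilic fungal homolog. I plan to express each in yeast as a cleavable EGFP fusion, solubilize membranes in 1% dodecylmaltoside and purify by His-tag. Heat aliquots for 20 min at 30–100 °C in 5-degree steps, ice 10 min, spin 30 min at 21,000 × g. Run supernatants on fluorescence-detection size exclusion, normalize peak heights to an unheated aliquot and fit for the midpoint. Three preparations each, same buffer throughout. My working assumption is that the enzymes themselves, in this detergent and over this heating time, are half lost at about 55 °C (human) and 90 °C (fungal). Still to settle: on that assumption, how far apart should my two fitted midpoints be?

Let's ask what a molecule needs to count toward our peak. It must stay soluble, elute in the right place and still fluoresce. The fusion is cleavable, but our plan has no cleavage step, so we are heating EGFP along with the enzyme.

Could the tag shift the enzyme's own stability? It could, but a separately folded domain on a linker would typically move it by a few degrees at most, perhaps similarly for both homologs. That is small against a 35-degree gap.

The tag's own survival matters much more. Over a heating step like ours, EGFP loses its fluorescence at roughly 75–80 °C, depending on the buffer, and we can't count on ice to restore it once it has unfolded and aggregated. At 55 °C the reporter is intact, so the human curve follows the enzyme. The fungal fusion, however, goes dark while its enzyme is still mostly folded, leaving almost no signal by 90 °C. Normalizing to an unheated aliquot won't correct that, and all three preparations could give smooth, matching curves.

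So we should expect midpoints near 55 °C and 75–80 °C, roughly 20–25 degrees apart instead of the true 35. The fungal value would mainly measure EGFP and give only a lower bound for the enzyme. To recover the full gap, we should cleave and remove EGFP from both proteins before heating, then follow the size exclusion peak by tryptophan fluorescence or absorbance at 280 nm. Heating free EGFP in the same buffer would locate the reporter's ceiling.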